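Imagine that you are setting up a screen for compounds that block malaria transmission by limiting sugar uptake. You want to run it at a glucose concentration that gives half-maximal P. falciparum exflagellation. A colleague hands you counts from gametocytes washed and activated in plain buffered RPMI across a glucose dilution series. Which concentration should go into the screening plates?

Repeat the titration before choosing. Without serum, exflagellation is erratic even at high glucose, so the plateau that defines your midpoint is unreliable. Adding 10% serum would supply about 500 µM glucose and erase the rise altogether. Instead, put 0.1% human serum in every wash and activation medium, which steadies the response while adding only about 5 µM. Titrate glucose from 0 to 0.1 g/L, fit a four-parameter curve, and screen at its midpoint, probably near 100 µM. These values come from one strain, so confirm them in three independent cultures.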